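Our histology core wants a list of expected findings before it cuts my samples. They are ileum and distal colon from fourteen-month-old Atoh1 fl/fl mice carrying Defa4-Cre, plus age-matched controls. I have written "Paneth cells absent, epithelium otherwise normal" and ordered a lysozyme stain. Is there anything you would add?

Change the prediction to an enterocyte-dominated ileum depleted of Paneth, goblet and enteroendocrine cells, and a colon with its normal lineages. As these mice age, the loss extends to other Atoh1-dependent cells but stays within the small intestine. Lysozyme alone would miss that. Add MUC2, chromogranin A and DCLK1, using each mouse's colon as their positive control, and compare counts per crypt-villus unit with your controls. Ileal tuft cells may persist without Atoh1. This expectation rests on limited observations in TNF-overexpressing mice, so base your final description on your counts.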